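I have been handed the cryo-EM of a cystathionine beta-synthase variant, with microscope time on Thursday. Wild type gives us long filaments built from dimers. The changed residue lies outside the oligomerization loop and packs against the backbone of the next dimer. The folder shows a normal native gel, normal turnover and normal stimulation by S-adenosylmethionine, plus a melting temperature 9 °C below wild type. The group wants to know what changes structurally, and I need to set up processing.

That backbone contact makes this an interface residue, and the lower melting temperature adds to my concern. Free dimers can catalyze and respond to activator, and gel bands cannot promise filaments in ice. A tracer could miss nearly everything on my grids.

I will blob-pick at dimer size first, using a box 1.5–2 times the dimer's longest axis, add a larger pick for tetramers, and leave helical symmetry off. The evidence for expecting dimers is thin, so I will freeze wild type at matching concentration and buffer, and add tracing if the variant shows filaments.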